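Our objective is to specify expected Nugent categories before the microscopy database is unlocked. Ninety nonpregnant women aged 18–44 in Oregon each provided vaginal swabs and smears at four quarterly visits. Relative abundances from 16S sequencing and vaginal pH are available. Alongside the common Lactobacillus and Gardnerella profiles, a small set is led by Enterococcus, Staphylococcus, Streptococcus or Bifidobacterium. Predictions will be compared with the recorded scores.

Predictions will be made by community subtype. Enterococcus-dominated (IV-C2) and Staphylococcus-dominated (IV-C4) samples will be assigned 0–3, their most common category in practice. Morphotype arithmetic would place them at 4–6 by treating scarce Lactobacillus reads as missing rods, and would often overstate their scores.

To assign subtypes, we will reconcile taxon names with VALENCIA and calculate Yue–Clayton similarity, θ = Σpq / (Σp² + Σq² − Σpq), where p and q are taxon proportions in the sample and reference centroid. The largest value determines the label. Poor or ambiguous matches will be reviewed.

Lactobacillus-dominated types will be predicted low, and types rich in Gardnerella or BVAB1 high. IV-C0, IV-C1 and IV-C3 will remain separate, without firm predictions. No prediction will be overridden by pH.

After unlocking, we will tabulate each subtype against blinded scores of 0–3, 4–6 and 7–10, giving participant and visit counts. Discordant slides will be reread with rods and cocci recorded individually. Because support for the rare subtypes is limited, this table will serve as the local check on our expectations.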